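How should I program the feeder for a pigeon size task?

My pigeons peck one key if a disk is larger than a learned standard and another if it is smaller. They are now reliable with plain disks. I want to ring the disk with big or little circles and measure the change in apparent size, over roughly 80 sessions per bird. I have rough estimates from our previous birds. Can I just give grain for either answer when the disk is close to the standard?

**Best answer**

Over 80 sessions, that can train away much of the effect you measure. On the disks you still score, each ring causes mistakes mainly in one direction, and the bird gets more grain by learning a separate cutoff for each ring. Withholding grain near the standard, or flipping a coin, has the same weakness. You need the feeder's dividing line to move with the bird's perception.

First, mix plain disks in with ringed ones, having checked that plain performance is unbiased. They let you tell a key preference from an illusion.

Next, write one model for all three displays:

Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

The variable x is diameter minus the standard, Φ is the normal CDF, λ covers lapses, and S_c is noise. D is the key preference common to all displays. P_c is the perceptual offset for display c, pinned to zero for plain disks.

Use your previous birds for Gaussian priors on each P_c, without forcing symmetry. Put a zero-mean Gaussian on D and gamma priors on S_c. Uninformative priors make the line wander.

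Open each session at the prior means, and update after every choice once all stimulus conditions have been shown. **Feed "large" when x exceeds the posterior mean of P_c, and "small" when it falls short.** Don't add D, or you will subsidize the key preference. Try to spread diameters evenly around each line.

Between sessions, rebuild the priors hierarchically, with settings such as ring spacing as predictors. Their widths should reflect predictive uncertainty, including day-to-day changes.

The approach has little animal validation, so test it for your birds. Simulate reward-learning pigeons with known offsets and check recovery, including from priors wrong by two standard deviations. During testing, look for residuals from a time-independent model trending toward weaker illusions. You are assuming that plain disks look unbiased, key preference is shared, and the fit learns faster than the bird. It cannot detect compensation acquired beforehand.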